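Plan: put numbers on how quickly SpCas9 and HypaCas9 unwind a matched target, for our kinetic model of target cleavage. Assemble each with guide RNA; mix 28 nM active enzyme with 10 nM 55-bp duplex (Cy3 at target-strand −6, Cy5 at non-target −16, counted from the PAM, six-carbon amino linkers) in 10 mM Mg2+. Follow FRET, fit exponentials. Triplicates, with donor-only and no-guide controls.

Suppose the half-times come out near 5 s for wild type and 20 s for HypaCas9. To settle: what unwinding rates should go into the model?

Converting your half-times gives about 0.14 per second for wild type and 0.035 per second for HypaCas9. Those describe a doubly modified duplex, though, while your model describes ordinary DNA, so we need to consider where the dyes sit.

Both are inside the protospacer. Cy3 at target-strand −6 is in the seed, which must pair with the guide within a close-fitting protein channel, near the cut site. Cy5 at non-target −16 is on the displaced strand, in the distal region where R-loop completion is coupled to nuclease activation. Cyanines are bulky and stack on DNA, and six-carbon linkers don't ensure that they stay clear. An extra barrier of only about 1.4 kcal/mol would slow a step tenfold. Unmodified matched DNA is typically unwound and cut by wild-type Cas9 in roughly a second or so under favourable conditions, so your 5 s already hints at interference. Neither the donor-only nor the no-guide control tests this.

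Nor can you assume that the error cancels in the ratio. HypaCas9 is altered in REC3, which senses the distal hybrid, so it may respond differently to the dyes. A slow dye-imposed step shared by both enzymes could also compress their true difference.

Separately, the signal includes binding. At 28 nM, a rough association constant of 10⁷–10⁸ per molar per second gives 0.3–3 per second, so binding could contribute to the wild-type trace. Raising enzyme concentration until the rate plateaus will settle that.

I wouldn't enter either number, or the fourfold ratio, as native unwinding kinetics. They are apparent rates on labelled DNA, probably too slow, and no correction can be derived from these data. Compare cleavage of the dye-labelled duplex with an end-radiolabelled one for each enzyme. If the dyes slow it, measure unwinding by stopped flow with a less disruptive base analogue, such as tC° or 2-aminopurine, validated in the same way, and fit those data together with cleavage.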